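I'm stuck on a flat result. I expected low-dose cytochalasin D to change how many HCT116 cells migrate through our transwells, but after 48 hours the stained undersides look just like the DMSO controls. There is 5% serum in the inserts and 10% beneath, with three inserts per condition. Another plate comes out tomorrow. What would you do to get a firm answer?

Most people would add replicates or raise the dose, but neither reveals cells that went through and dropped off. Two days with serum on top favors that, and disrupting actin may increase it while membranes look identical.

Tomorrow, save the wells. Count live cells in their medium, then fix and count their floors. Convert floor and membrane counts to whole-surface totals using their respective areas, and add all three numbers. A larger sum means more cells accumulated beyond the filter. Rule out differences in growth and survival before calling that increased crossing.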